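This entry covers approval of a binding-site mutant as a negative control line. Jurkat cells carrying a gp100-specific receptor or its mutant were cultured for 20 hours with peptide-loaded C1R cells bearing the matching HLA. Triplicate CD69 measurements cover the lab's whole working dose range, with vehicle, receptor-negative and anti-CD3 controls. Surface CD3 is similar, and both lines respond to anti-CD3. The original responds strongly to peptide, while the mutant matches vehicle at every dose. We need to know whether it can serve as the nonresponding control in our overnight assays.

The existing data are suitable for this decision. Long cocultures mislead when two responding receptors are compared for sensitivity, because the weaker one can reach the same CD69 plateau by morning. Such comparisons should be stopped at around 4 hours. Here the mutant has stayed at baseline at every dose, so it has not caught up at all. The long incubation gave it ample opportunity to reveal a faint response. Follow the normal approval steps.

1. **Review the gates.** Analyse live, CD20-negative events, because C1R cells left in the gate would distort the Jurkat measurement.
2. **Document receptor expression.** Similar surface CD3 shows that the mutant reaches the membrane, which makes it a closer control than cells with no receptor.
3. **Document the original line's response.** Its activation shows that the peptide was presented and that the CD69 stain worked.
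4. **Attach the anti-CD3 result.** This establishes that the mutant line can make CD69. An overnight control says little about speed, but approval makes no claim about speed.
5. **Inspect both CD69 measures.** Compare intensity and percentage positive with the vehicle and receptor-negative wells, especially at the highest dose. A median can miss a small responding subset, while a percentage can miss a slight shift of the whole population.
6. **Check agreement among triplicates.** An average should not be allowed to hide one responding well.
7. **Approve and bank the line.** Record it as giving no detectable CD69 response after 20 hours over the tested dose range. State the peptide and presenting cells, since the finding applies to those conditions.

No shorter coculture is required. Repeat the approval if the lab moves to higher doses, another peptide or different presenting cells.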